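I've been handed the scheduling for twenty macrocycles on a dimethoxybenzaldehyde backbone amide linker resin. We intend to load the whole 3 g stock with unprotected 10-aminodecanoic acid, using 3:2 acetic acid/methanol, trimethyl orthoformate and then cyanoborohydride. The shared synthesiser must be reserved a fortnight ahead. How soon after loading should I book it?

My timetable hangs on a single condensation, dried by an additive that is far from inert. A water scavenger that also reacts with either partner could leave many sites empty. Here orthoformate might remove amine or form the resin's acetal, and I'd reach my booking with too little loaded material and no fresh stock.

On indole aldehyde resin in this same acidic solvent, plentiful 3 Å sieves give about triple the loading that orthoformate does. The reason is unresolved and my aldehyde differs, so for our support that is only grounds for suspicion.

I'll set aside a week to compare both agents on 150 mg portions, each with 20 equivalents of amino acid for 18 hours at 37 °C. One gets orthoformate, and the other gets 5 g of sieves, removed before reduction. Both then get 30 equivalents of NaBH3CN, vented in the hood, followed by washing, protection and Fmoc assay. I'll book the synthesiser for week three, leaving week two to load the stock by whichever method wins.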